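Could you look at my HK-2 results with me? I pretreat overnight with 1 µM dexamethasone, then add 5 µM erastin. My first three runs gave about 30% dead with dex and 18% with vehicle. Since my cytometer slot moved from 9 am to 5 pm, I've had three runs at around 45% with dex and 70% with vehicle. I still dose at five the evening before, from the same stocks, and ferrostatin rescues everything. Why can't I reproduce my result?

Your new slot lengthened the erastin exposure from 16 to 24 hours, so the two sets measure different points on the death curve. Each reproduces well on its own. My best bet is that the curves cross. Dex lowers glutathione, favoring early death, but also induces ferritin through its receptor, which probably slows later death by limiting labile iron, so vehicle cells overtake. This needs confirming in HK-2. The ferrostatin rescue supports ferroptosis at both times.

The other possibility is that you are undercounting death with dex at 24 hours. Cells that died early can disintegrate, wash away or fall below your debris gate, making sensitization look like protection. Pool the medium and washes with the trypsinized cells, and add counting beads. Real protection should leave more live cells per well, relative to each group's own control without erastin, which also corrects for any effect of dex on growth.

To check the timing, add erastin to one plate at 5 pm and another at 1 am for the same slot or, more comfortably, borrow one morning slot and read sister plates at 16 and 24 hours. Keep seeding density and pretreatment length identical, since confluence strongly affects erastin sensitivity.

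Better still, image every two hours from 12 to 28 hours with a dead cell dye such as SYTOX Green. If the curves do cross, report the time course, because either endpoint alone would mislead. Then measure glutathione, ferritin heavy chain and labile iron (FerroOrange) at both times, including dex-only controls. Ferritin can rise while cells are still sensitized, so it cannot establish protection alone.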